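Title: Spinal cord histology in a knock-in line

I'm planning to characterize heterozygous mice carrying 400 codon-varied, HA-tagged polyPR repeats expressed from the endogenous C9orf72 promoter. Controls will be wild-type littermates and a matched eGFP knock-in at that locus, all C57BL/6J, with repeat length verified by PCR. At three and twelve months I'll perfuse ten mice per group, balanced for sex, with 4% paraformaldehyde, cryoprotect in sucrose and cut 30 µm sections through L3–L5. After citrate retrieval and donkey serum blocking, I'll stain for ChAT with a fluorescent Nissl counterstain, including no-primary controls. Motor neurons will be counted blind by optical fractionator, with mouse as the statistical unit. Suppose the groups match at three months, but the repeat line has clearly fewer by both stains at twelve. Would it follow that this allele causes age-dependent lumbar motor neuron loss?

Fewer stained profiles need not mean fewer neurons, so the first question is whether surviving cells could escape the count. Stressed motor neurons can reduce ChAT expression well before dying, but that alone would leave the Nissl count intact. Shrinkage could bias a simple profile count, whereas the optical fractionator samples each cell once, largely regardless of size. Severe atrophy might make some neurons harder to classify, but a clear deficit with both stains makes this a less likely explanation.

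Section geometry is the next concern. A motor neuron soma is roughly 25 to 50 µm across, comparable to the 30 µm section, which may shrink to around 15 to 20 µm after mounting. However, the counted feature is a nuclear top or a nucleolus only a few micrometres wide, leaving room for a disector of about 10 µm with guard zones. Antibody penetration is usually adequate at this thickness, and the small Nissl dye provides a check that does not depend on it.

The supply of cells is also sufficient. L3–L5 contains roughly a couple of thousand motor neurons, so sampling about two hundred per mouse gives a counting error somewhere near 7 to 10 percent. With ten mice per group, that contributes only around 3 percent uncertainty to each mean, well below a deficit of, say, 20 percent.

Attribution and timing hold up as well. The eGFP knock-in controls for disrupting the locus and expressing a foreign protein, while codon variation limits repeat instability and G4C2 RNA effects. Matching counts at three months argue against a developmental shortage, and twelve-month controls account for ordinary ageing. Two ages cannot establish the onset or rate of decline, but the claim requires neither.

The study should go ahead as planned. If the repeat line falls clearly below both controls at twelve months, it would follow with fairly high confidence that this allele causes age-dependent lumbar motor neuron loss, with little residual risk of a staining artefact.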